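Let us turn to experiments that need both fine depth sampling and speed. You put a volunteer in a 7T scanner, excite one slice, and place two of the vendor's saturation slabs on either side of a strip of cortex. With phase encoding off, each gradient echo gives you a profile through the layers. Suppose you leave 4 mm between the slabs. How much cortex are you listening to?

Answer "4 mm" and you have claimed too little tissue. In human scans like this, the line comes out wider than the gap, by an amount that depends on the set-up. Squeezing the slabs together narrows it, but drains the signal you came for. So first image with phase encoding on, with and without saturation, and read off the full width at half maximum and the surviving centre signal. A line near 4 mm calls for four custom saturation bands. For our two-slab experiment, start measuring at +4 mm and step down as needed, going into overlap only while enough centre signal survives.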